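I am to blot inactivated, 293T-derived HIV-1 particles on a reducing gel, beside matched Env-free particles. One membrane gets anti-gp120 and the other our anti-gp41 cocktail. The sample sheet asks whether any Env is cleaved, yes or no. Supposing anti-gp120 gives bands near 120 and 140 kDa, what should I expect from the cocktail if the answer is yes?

The obvious worry is a host protein posing as gp41, but the Env-free lane would expose that.

I am also using one reagent on a protein that comes in two forms. A detector can favour one form, which misleads whenever a conclusion rests on the other's absence. An anti-gp41 cocktail can indeed stain free gp41 strongly while missing uncleaved gp160 near 140 kDa, making partial cleavage look complete.

My question, however, rests on a presence. Free gp41 arises by cleavage, and no amount of unseen precursor could turn that yes into a no. I should expect a band near 41 kDa, absent from the control, with or without anything above it. I'll run the blots as planned and, if that band appears, write "some Env is cleaved".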